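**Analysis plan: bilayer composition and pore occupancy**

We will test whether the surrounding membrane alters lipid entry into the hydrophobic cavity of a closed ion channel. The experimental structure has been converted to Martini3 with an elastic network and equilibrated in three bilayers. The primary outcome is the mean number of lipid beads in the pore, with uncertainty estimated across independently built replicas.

Each composition contrast will be estimated separately in wet and water-excluded pores, without pooling. Ordinary solvation can leave this model hydrated where an atomistic pore would dewet, suppressing entry and showing differences that drying may abolish. Dry systems will have cavity water removed and held out by a spherical repulsion acting only on water. All other settings, including weak backbone restraints, will match. An effect confined to wet pores will be reported as hydration-dependent. Because precedent is limited to one channel, we will verify water counts in both conditions.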